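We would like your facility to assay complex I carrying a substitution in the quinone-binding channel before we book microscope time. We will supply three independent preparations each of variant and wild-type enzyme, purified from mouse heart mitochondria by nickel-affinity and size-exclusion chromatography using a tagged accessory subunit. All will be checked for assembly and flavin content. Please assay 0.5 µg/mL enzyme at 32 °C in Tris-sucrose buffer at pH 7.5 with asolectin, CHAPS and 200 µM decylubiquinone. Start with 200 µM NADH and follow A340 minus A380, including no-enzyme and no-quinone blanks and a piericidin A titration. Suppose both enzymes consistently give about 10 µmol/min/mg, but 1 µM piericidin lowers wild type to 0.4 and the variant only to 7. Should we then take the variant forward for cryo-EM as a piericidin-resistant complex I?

At 0.5 µg/mL, an activity of 10 µmol/min/mg consumes 5 µM NADH per minute, which is readily measured and leaves ample substrate for an initial rate. The inhibited wild-type slope will be shallow, but the comparison is between 4% and 70% remaining activity. Modest baseline drift cannot close that gap, and the blanks will show any background oxidation.

The main chemical concern is that decylubiquinone can accept some electrons at the flavin, bypassing the channel where piericidin binds. A variant with a blocked channel might then appear resistant. However, inhibited wild type already has a blocked channel and a reduced flavin, and it manages only 0.4 µmol/min/mg. The variant would need a bypass about seventeen times faster, which is implausible for a distant substitution in an assembled enzyme with normal flavin content. A contaminating dehydrogenase is similarly unlikely to survive two purification steps in all three variant preparations and none of the controls.

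Asolectin and CHAPS take up hydrophobic compounds, so the nominal piericidin concentration is not its free concentration, and decylubiquinone may compete with it for the channel. These effects influence the apparent potency, but both enzymes meet the same mixture, in which wild type is almost fully inhibited. Lipid carried over with so little protein would be negligible beside that added. Nor could the enzyme soak up the inhibitor, since about 0.5 nM complex faces a two-thousandfold excess. The affinity tag is on the same accessory subunit in both, and the tagged wild type is demonstrably active and sensitive.

None of these alternatives accounts for the difference. The assay would not establish whether piericidin binds more weakly, competes less well with quinone, or binds without fully blocking turnover, but those are reasons to want a structure. The planned titration will already indicate how far the sensitivity has shifted.

On these results, resistance under the assay conditions would be a secure conclusion, and the variant should go forward for cryo-EM without further preliminary experiments.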